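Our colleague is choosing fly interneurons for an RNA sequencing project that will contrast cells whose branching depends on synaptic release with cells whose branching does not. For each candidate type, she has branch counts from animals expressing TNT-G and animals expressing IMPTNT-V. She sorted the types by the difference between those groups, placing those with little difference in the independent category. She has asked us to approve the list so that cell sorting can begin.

The independent category is not ready for sequencing. IMPTNT-V may retain activity and slightly change branching itself, so mildly responsive neurons could be misfiled there. Evidence for this is sparse, so check each shortlisted type. Rerun both toxin lines beside matched reporter-only flies, then compare each line with that baseline and with the other, using confidence intervals. Keep a type in the category only if the interval for TNT-G minus reporter-only excludes a meaningful change. If both lines shift together, leave it unclassified, because residual activity and nonspecific effects are both possible.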